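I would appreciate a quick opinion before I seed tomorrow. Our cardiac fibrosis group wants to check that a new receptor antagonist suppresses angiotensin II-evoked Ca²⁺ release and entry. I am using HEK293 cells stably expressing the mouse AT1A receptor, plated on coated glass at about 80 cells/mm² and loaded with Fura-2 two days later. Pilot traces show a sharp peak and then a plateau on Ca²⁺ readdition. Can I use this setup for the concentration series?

Yes, keep your setup. Thin plating is a concern with primary adult mouse cardiac fibroblasts, which become myofibroblast-like over about five days on glass and can lose measurable entry. You are using HEK293 cells, which do not undergo that conversion, and your pilot shows both responses.

Seed all coverslips alike and outline single cells as usual. Pretreat with antagonist or vehicle, apply angiotensin II in Ca²⁺-free buffer, and then return 2 mM Ca²⁺. Normalize the baseline-subtracted peak and plateau to same-day vehicle controls, and repeat on independent passages.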